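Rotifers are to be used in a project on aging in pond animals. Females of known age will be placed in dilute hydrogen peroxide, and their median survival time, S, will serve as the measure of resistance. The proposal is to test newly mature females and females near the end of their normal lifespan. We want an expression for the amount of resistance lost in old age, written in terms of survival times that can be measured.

Survival reflects internal dose and defenses, which can both change with age. Therefore, write:

S(new) − S(old) = [S(peak) − S(old)] − [S(peak) − S(new)].

The two-age difference equals the true decline minus any early gain. In C. elegans on juglone, that gain is large enough to reverse the sign. Results differ between labs, and for rotifers the peak must be treated as unknown.

Pilot five ages together, closely spaced in early adulthood, and cross-check with heat, giving each stressor its own peak. Take the highest peroxide median as S(peak), and report S(peak) − S(old).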